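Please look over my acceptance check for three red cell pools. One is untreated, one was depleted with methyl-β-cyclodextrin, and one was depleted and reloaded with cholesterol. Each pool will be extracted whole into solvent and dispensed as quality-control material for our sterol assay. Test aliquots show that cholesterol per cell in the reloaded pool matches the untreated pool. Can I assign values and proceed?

Yes, the bulk assay is the right check. Matching content can mislead when reloaded cells are used to study deformability, since their rim domains may remain missing. Your pools become solvent extracts, so no membrane organization survives and only the amount matters.

Wash away residual cholesterol carrier, count the cells, and extract each pool in the same way. Mix and dispense the extracts, then assay several vials per pool against cholesterol standards and a blank. Assign each pool its mean, with limits based on repeat runs.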